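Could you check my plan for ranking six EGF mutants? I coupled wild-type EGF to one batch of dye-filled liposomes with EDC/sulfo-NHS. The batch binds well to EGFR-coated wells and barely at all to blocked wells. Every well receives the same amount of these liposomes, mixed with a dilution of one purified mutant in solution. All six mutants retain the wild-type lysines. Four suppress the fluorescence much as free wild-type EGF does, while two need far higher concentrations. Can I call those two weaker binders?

Yes, the ordinary competition analysis applies. Coupling would be a concern if each mutant had been attached to its own liposomes with EDC/sulfo-NHS. A few substitutions can then erase the signal of a functional protein despite unchanged lysines, probably by altering how much attaches and which way it faces. Your mutants, however, stay in solution. The only coupled protein is a working wild-type preparation shared by every well, so its attachment cannot explain differences between competitors.

Subtract the blocked-well background and express each reading as a fraction of the signal without competitor. Fit a four-parameter logistic curve against log concentration, then divide each mutant's IC50 by that of free wild type on the same plate. Repeat with independent dilutions from stocks of verified concentration. If a curve never reaches half inhibition, report its IC50 as above the highest concentration tested.

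Ratios reproducibly above one support weaker binding. Present them as relative inhibitory potencies, because an IC50 against multivalent liposomes is not a dissociation constant. You can keep your present liposomes.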